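Read hastily, a 50 kDa band on an unreduced leaf immunoblot proves that the target has a disulfide-linked partner. It may instead be stray antibody signal, probably on Rubisco, arising by an unknown mechanism. Running at the predicted place does not identify a molecule.

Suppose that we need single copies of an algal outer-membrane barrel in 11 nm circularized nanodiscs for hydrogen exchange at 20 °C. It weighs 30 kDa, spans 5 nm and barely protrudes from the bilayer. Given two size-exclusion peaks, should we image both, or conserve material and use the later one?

The shortcut relies on migration alone, which lets an unexpected species borrow the expected one's identity. The cases share reasoning, though not a mechanism:

- Band position corresponds to elution volume.
- The supposed complex corresponds to supposed singles.
- Background corresponds to compact pairs, whose contacts could be misread as protected parts of a lone barrel.

Image both. A second copy can delay elution, even to the position of singles in a smaller scaffold, probably by replacing lipid within the fixed perimeter. This is untested for the algal protein, but two barrels total 10 nm against a 9 nm bilayer, so suspect it. Keep the peaks separate, count copies in cryo-EM class averages, and use whichever shows one.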